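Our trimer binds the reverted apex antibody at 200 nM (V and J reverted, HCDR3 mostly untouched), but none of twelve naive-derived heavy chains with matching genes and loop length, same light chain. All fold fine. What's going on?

Most likely the HCDR3 is doing the binding. Apex antibodies depend heavily on that loop, and yours retains its mature sequence, so 200 nM probably flatters the precursors you need to prime. Matching genes and length won't reproduce its contacts.

- Swap HCDR3s both ways between your binder and two naive chains. If binding follows the loop, compare D reading frame, motif position and acidic residues, then revert suspected mutations. At an ambiguous D-J position, use the commonest residue in matching junctions from unexposed donors, to better represent what vaccinees carry. It may be neither the mature nor the D-encoded one.
- If your antibody needs sulfotyrosines, check sulfation by mass spectrometry and coexpress TPST1 or TPST2 if it's low.
- Retest as IgG against multimerized trimer, with an apex knockout control, to catch weak binding.

Use any weak binders to select improved trimers. If there are none, bridge through progressively reverted loops or choose naive sequences by HCDR3 motif. Twelve negatives is unsurprising for such rare precursors.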